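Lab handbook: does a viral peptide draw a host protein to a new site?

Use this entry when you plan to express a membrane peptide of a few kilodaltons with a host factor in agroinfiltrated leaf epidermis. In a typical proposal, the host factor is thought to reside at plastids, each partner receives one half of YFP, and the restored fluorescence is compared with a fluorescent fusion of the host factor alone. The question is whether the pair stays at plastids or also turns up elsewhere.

1. Clone both reciprocal pairings and image them together. A plastid-only picture from one pairing does not show that the host factor stays put. With nYFP on its C-terminus, the viral peptide P3a forms a complex with P17 that labels only plastids. With cYFP there, mitochondria are labelled as well. Be ready for something similar with your peptide.

2. Put each fragment on the peptide's other end too. The end can change the destination: N-terminal tags place P3a dimers at mitochondria, and C-terminal tags place them at the endoplasmic reticulum.

3. Express the peptide alone with an unsplit fluorescent protein on each end in turn. This shows where it goes without the host construct. Our bet for P3a is that nYFP interferes with the tail it needs to reach mitochondria. It still gets there with a bigger, unsplit tag on that tail, so do not choose constructs by size.

4. Provide negative controls and a marker for every candidate organelle. Shape alone is a poor way to identify puncta.

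5. Combine the split-YFP strains equally, up to a total OD600 of 0.3, and image live at three days. Matching the conditions keeps the configurations comparable.

6. Titrate the unsplit fusions, including the host-only reference. Dose can change the pattern, and we would suspect the weakest dose of hiding something if a site faded there. A few dilutions of the split mixtures cost little, so include those too.

7. Select cells before inspecting overlap. Hunting for matches biases the score.

8. Postpone mutants until configurations disagree. If they do, a reasonable first try is to delete the suspected signal and tag the other end.

9. Report every configuration, because the comparison does not identify the native pattern. Record a new site seen in only one as provisional relocation, and do not conclude that there is no relocation until steps 1–3 are complete.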